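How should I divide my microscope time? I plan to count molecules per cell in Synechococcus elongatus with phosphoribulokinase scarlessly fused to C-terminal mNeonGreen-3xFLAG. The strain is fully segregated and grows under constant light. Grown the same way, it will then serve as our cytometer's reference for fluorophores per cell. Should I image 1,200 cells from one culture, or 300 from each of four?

Replication depends on what the count represents, and yours comes from a modified protein. Modification can shift abundance, producing an error that no amount of repetition averages away. In this organism, your tag tends to leave about half the normal amount, so estimating native copies would call for a correction, ideally with wild-type cultures in the schedule.

That error arises only when the number is transferred to untagged cells. Your cytometer needs to know how many fluorophores the tagged cells contain. Even if the enzyme is depleted, both instruments will see the same depleted cells.

Image 300 cells from each of four cultures, grown on separate days, to learn how much the reference varies between batches. Subtract autofluorescence, calibrate as usual, and use the mean as it stands.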